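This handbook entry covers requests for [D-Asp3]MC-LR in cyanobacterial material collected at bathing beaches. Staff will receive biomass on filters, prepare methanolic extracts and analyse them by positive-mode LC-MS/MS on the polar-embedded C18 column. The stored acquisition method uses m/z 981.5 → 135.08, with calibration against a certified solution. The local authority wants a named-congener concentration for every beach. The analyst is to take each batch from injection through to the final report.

1. Inject the beach extracts alongside the certified standard, acquiring the fragments below from 981.5. Isomers without one Adda backbone methyl (dmAdda variants) overlap the analyte on this column and also give 135.08, so the stored method adds them to its result. A clean standard cannot show whether a sample contains them.

2. Require 539.3, 375.2 and 599.4 to identify the analyte. All three are needed because other isomers share individual fragments.

3. Examine 553.3, 361.2 and 585.3 under the analyte peak. This is the deciding check. Record the variants as present when all three rise together beyond anything seen in the standard. They are known in engineered E. coli extract, but bloom evidence is limited to apparent analogues, so assume neither presence nor absence. Repeat the check on any replacement column, as overlap on other phases is not established.

4. If high-resolution data are available, inspect 121.1011. It flags the variants even when the analyte's 135.1168 is also visible.

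5. Do not waive step 3 for a passing ion ratio or a small peak. A ratio's ability to expose the variants depends on the ions chosen, and a tiny share of total microcystins can still outweigh a scarce analyte.

6. When an affected sample needs a separate value, try 539.3 for quantitation and 375.2 for qualification. Validate both, including quantitation limits, on our instrument. They serve for identification, but they are weak at low concentrations and are not established for quantitation.

7. Before using 539.3, demonstrate separation from a [Dha7]MC-LR standard. That isomer produces the same ion and would be counted if it overlapped.

8. Issue the report. With no variant fragments and adequate sensitivity, report [D-Asp3]MC-LR from the stored method. With variant fragments under the peak, report summed isomers until steps 6 and 7 have been passed.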